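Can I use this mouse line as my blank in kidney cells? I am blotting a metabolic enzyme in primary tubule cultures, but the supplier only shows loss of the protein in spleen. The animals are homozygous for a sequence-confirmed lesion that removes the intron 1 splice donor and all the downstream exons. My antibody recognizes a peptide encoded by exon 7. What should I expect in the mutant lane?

Expect no specific band, and go ahead with these cells as your negative control.

A change of tissue matters when a mutation merely weakens a splice site, as a substitution five or six bases into an intron may do. All the coding exons remain in such an allele, so some correctly spliced or in-frame message can still be translated. The GCN2 allele Atchoum is of that kind, with protein present in fibroblasts despite its reported absence from macrophages. With such a line you would expect a band until you had tested your own cells against a validated deletion.

Your lesion includes a donor site, but it also removes everything downstream, including exon 7. The DNA encoding your epitope is missing from both copies, and no splicing pattern in kidney can restore it.

Load equal amounts of wild-type and mutant tubule lysate on one membrane, confirm loading and transfer, and probe as usual. The enzyme is the band of the expected size found only in wild type. Treat bands shared by both lanes as probable cross-reactivity.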